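Anyone sequencing a clone of environmental DNA would naturally assume that it holds one insert. Sometimes it holds two unrelated pieces, separated by two copies of the carrier DNA. Short-read assembly collapses those copies, and genes from different sources appear to be neighbours.

Physiologists similarly take each spontaneous twitch of voltage at a synapse for one vesicle's effect. In hyperexcitable flies, several vesicles probably contribute, which inflates the yardstick and shrinks the estimated number released per stimulus. In both fields, a composite is accepted as a single item.

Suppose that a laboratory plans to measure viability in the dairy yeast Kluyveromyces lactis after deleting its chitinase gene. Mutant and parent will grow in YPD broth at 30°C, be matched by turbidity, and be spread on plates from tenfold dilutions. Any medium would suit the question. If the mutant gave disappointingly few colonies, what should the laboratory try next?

The colony is this experiment's clone or voltage twitch, presumed to arise from one unit. Yeasts use chitinase to free their daughters, so it may arise from a whole attached family. Living cells would be undercounted, and the deletion wrongly blamed for killing them. Fortunately, this composite needs only a microscope to expose it, so the first move is to count cell bodies in a few hundred particles per strain.

If clusters appear, a relative offers a lead. Candida albicans without the chitinase Cht3 fails to separate in YPD broth at 30°C or 37°C, but looks normal on nutrient-poor Winge agar at 30°C. That evidence is qualitative and may not extend to a dairy yeast. Try both strains on the agar for 24 hours, restreak for 14 hours, and harvest directly into PBS. Repeat the microscopy, and compare colony counts only if the mutant now separates as well as its parent.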